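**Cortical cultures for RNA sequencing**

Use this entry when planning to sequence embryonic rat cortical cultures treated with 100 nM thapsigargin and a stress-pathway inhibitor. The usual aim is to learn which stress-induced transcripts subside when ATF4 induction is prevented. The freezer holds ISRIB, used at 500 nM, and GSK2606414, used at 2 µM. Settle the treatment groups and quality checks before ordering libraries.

1. **Choose GSK2606414 for the group that needs low ATF4.** This PERK inhibitor strongly suppresses it in these neurons. ISRIB gives a similar partial recovery of translation but leaves neuronal ATF4 largely in place, so it cannot substitute.

2. **Plate two sets of sister wells for every group.** Include vehicle, thapsigargin alone, and thapsigargin with each inhibitor you use. ISRIB results are not uniform across labs, so verify them in our cultures.

3. **Measure translation in the first set.** Five hours into treatment, label for 30 minutes in methionine-free medium containing 50 µM homopropargylglycine, then click and image single neurons. An ATF4 check alone could reject samples in which ISRIB worked.

4. **Stain the second set for ATF4 and MAP2 at six hours.** Score neuronal nuclei, because ISRIB does lower ATF4 in the surrounding non-neuronal cells.

5. **Release samples according to their purpose.** Each group must show the effect it is meant to represent. Submit ISRIB samples when translation shows some recovery, and submit the low-ATF4 group once staining confirms suppression.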